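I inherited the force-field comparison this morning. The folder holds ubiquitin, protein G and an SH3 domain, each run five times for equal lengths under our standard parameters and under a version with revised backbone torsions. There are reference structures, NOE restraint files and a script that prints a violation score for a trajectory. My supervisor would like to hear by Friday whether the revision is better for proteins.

I could loop the script over all thirty trajectories, but what would that measure? The NMR tube held a mixture of conformations, and short distances dominate the signal. A run that misses a contact would look bad even if its siblings supplied it.

So I'll concatenate each set of five and take R = ⟨r^−p⟩^(−1/p) across the frames. I don't know the tumbling times yet, so I'll use both 3 and 6 for p. Then I'll total the excesses over the bounds and divide by the number of restraints, after checking whether the files already include pseudoatom corrections.

Before believing those six scores, I need to list the top offenders by residue. One misassigned side chain could account for the whole gap. Any justified fix goes into both analyses, and I'll keep the originals alongside.

And thirty trajectories still amount to only three proteins. Answering the general question needs dozens, with protein as a random effect in a mixed model. I also want hydrogen bonds, surface areas and RMSD, since the torsions could help one and hurt another. On Friday I'll offer per-protein findings, leave-one-run-out checks and a proposal for the larger set.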